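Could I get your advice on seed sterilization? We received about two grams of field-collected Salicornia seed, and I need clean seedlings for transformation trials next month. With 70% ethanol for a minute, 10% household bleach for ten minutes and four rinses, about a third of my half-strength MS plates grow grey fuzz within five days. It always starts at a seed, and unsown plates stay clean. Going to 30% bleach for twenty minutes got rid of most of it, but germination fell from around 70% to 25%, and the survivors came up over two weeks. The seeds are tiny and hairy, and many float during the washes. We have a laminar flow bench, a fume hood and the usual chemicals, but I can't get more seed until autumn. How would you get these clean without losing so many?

I'd keep the milder bleach and improve the wetting. The hairs probably trap air and shelter fungal spores, which would also explain the floating.

1. Rub the seeds gently over a fine sieve to remove chaff, then wash for 20 to 30 minutes in 0.1% Tween 20.
2. Give them 70% ethanol for 30 to 60 seconds, then 10% fresh bleach (about 0.5% hypochlorite) with 0.05% Tween for 15 minutes, shaking throughout. A brief vacuum helps to sink floaters.
3. Rinse five times in sterile water, spinning briefly to collect the seeds.
4. Sow ten or fewer per plate, or singly in multiwell plates, without sucrose. Chill at 4 °C for three to five days to even out germination, and move clean seedlings on early.

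Try about 50 seeds per treatment first, against your original method, and keep the rest dry and cool.

In the same trial, test chlorine gas, which needs no wetting. Put open tubes of dry seed in a sealed container in the fume hood, beside 100 mL bleach, and add 3 mL concentrated HCl to the bleach. Compare one and three hours, venting in the fume hood afterwards.

If fungus survives both, it is probably internal, so add 0.1 to 0.2% Plant Preservative Mixture to the germination medium only, as it inhibits Agrobacterium.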